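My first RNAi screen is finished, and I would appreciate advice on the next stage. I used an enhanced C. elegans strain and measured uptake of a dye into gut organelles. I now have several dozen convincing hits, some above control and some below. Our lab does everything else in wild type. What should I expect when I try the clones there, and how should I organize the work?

Most people would begin by looking for a smaller copy of each original effect and treating everything else as noise. That describes many hits, because silencing is milder and screen winners tend to be overestimated. However, a handful may act in the opposite direction, occasionally by a wide margin. Write that outcome into your predictions now, and organize the work so that you can see it.

1. Grow the two strains in parallel and measure them at the same developmental stage. Use two-sided statistics, and carry forward clones that disagree with the screen.
2. Add pgp-2 and glo-3 knockdowns if your dye marks gut granules. They should reduce the signal in either background.
3. Divide each knockdown signal by its own strain's empty-vector signal and take log2. Plot wild type against enhanced, adding the line of equality and both zero axes. Look at individual points even when overall agreement is good.
4. Record each hit as retained, weakened, unresolved or reversed. Require the two confidence intervals to sit on opposite sides of zero for a reversal, and confirm it in a separate experiment.
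5. Open the images for those hits. Arrested, undersized or gut-damaged worms may take up dye differently for indirect reasons.
6. Ask why the direction changed. Severe and partial loss may have opposite consequences, so mix the RNAi culture with increasing amounts of empty-vector culture and feed the enhanced strain. A switch to the wild-type direction points to depth. Without a switch, compare gut-only and neuronal knockdown, because enhancement can reach cells where the gene has an opposing role.
7. Obtain a mutant or perform tissue-specific rescue before calling a reversed gene an activator or inhibitor.

These are reasoned checks built on limited evidence. Neither mechanism has been demonstrated, so keep batch differences and the enhancer mutation's own physiology in mind as alternatives.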